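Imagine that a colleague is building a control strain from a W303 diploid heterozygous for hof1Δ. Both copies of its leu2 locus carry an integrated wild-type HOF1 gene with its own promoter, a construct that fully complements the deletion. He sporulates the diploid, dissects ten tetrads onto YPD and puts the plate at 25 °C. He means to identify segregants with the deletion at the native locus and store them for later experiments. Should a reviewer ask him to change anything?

Dissecting onto YPD at 25 °C is the usual way to recover a temperature-sensitive mutant, and its flaw is that rich medium is not always the gentlest condition. W303 spores lacking HOF1 can all die on such a plate, even though most grow on synthetic glucose medium at the same temperature. When spores really have no HOF1, the right course in this background is to recover and maintain them on supplemented synthetic medium.

His spores, however, will all have the gene. The complementing construct sits on both homologues at leu2, so each spore inherits a working copy whichever allele it receives at the native locus. A construct on only one homologue would have left some deletion spores uncovered, but that does not apply to this diploid. There is no class of spores lacking HOF1 for YPD to lose, and he can follow the ordinary procedure.

1. He should leave the plate at 25 °C until the colonies are large enough to pick, usually within a few days. Most tetrads should give four colonies of similar size, allowing for the occasional loss that occurs in any dissection.

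2. He should patch the colonies onto YPD, keeping track of which tetrad each came from.

3. He should score the deletion by its marker or by PCR specific to the native locus. Primers lying wholly within HOF1 would also amplify the integrated copy and would not distinguish the segregants. The deletion should segregate 2:2.

4. He should confirm the integrated construct in the segregants he chooses and determine their mating types.

5. He should streak those segregants for single colonies on YPD, grow them up and freeze glycerol stocks in the normal way.

The reviewer has no reason to request a second medium or a repeat dissection. The work should go ahead on YPD as planned.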